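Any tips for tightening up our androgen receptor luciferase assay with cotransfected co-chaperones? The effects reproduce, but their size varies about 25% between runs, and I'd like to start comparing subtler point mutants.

The biggest gain will probably come from running wild-type co-chaperone on every plate and comparing each mutant with it within that run. A 25% spread is normal for transient AR assays, and much of it should cancel in paired comparisons.

Then I'd tighten these, roughly in order:

- Work below saturation. Titrate the co-chaperone plasmid and use an amount giving about half its maximal effect, since excess protein hides partial defects. For 96-well plates, try 5 ng AR, 50 ng reporter, 5 ng Renilla and 2 to 40 ng co-chaperone per well, balanced with empty vector.
- Control the hormone. Use one lot of charcoal-stripped serum in phenol red-free medium, with 24 hours of steroid withdrawal. Dilute DHT freshly from an ethanol stock kept in glass, because dilute steroid sticks to plastic.
- Standardize the cells. Fix the passage window, confluence at harvest, seeding number and treatment time.
- Reduce transfection noise. Use one master mix for the shared DNA, keep complexing time constant, and prepare wild-type and mutant plasmids side by side. Confirm differences with a second prep, since prep quality can pass for a subtle phenotype.
- Check raw Renilla counts. Androgen and co-chaperones can both shift the normalizer, so change its promoter if it tracks treatment.

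For the mutants, I'd run eight-point DHT curves from about 1 pM to 10 nM, plus vehicle. Co-chaperones such as FKBP52 affect hormone sensitivity, so an EC50 shift can be clear even when the maximum barely changes. With many mutants, screen near the EC20 to EC50 first. Blot for the co-chaperone and AR to separate altered function from altered abundance.

Analyze log-transformed values with run as a blocking factor, counting independent days as replicates. Four to six runs is a sensible start. First, though, test two wild-type preps as though one were a mutant, alongside a half dose of wild type. That shows your noise floor and whether you can detect a partial defect.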